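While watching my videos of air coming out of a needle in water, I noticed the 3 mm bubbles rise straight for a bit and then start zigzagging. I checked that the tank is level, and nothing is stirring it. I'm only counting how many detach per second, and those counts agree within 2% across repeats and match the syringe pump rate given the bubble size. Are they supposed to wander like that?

Yes, that's normal. Air bubbles in water start to zigzag or spiral once they're larger than about 2 mm. They rise straight at first while they speed up and flatten, then the wake behind them becomes unstable and pushes them from side to side.

This happens after they leave the needle, so it doesn't affect your detachment count. With repeats within 2% and agreement with the pump rate, you can carry on as you are.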